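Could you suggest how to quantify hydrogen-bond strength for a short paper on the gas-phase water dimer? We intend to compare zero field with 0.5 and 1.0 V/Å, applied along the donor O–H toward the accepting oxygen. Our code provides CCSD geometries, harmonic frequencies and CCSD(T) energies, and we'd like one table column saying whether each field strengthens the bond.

You will be judging an association under a condition that also alters each partner separately. In that circumstance, familiar signs of strength can disagree, because each reflects only part of what has changed.

Your two fields illustrate this. At 1.0 V/Å, the H···O length would conceal real strengthening. At 0.5 V/Å, the donor's red shift would announce strengthening when binding is marginally weaker. The contact force constant can't arbitrate, as it describes only curvature.

Fill the column with D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F), optimizing all species in the same field and aligning the free monomers' dipoles. Extrapolate your triple- and quadruple-zeta correlation energies using (64E₄ − 27E₃)/37, and state that D includes the cost of deforming and turning the monomers. Quote the red shift as support at 1.0 V/Å, and explain in a footnote that the energy decides the entry at 0.5.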